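**Moving a classifier to a new site**

An environmental chemist would naturally assume that clean plastic's pollutant uptake curve should be fitted through zero. Yet uptake often starts with a burst, and a single exponential anchored at zero swallows it by exaggerating the rate. The fit looks good even when materials are ranked backwards.

In NMR of fats, allowing each crystal form just one decay function can yield a substantial share of a form that is absent. Its term probably collects signal that another function misses. In each case, a constraint's error reappears as a plausible measurement.

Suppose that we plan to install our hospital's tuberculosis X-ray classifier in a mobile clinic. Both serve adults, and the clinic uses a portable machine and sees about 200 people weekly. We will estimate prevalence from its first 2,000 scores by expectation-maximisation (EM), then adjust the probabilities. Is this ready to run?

The plan treats inherited group profiles as known, so any fault in them can emerge in the one fitted quantity. Hospital score distributions take the place of the anchored curve and decay functions, and prevalence takes the place of the rate and crystal share. If portable images score higher, suspect inflated prevalence and needless referrals. Milder disease could do the reverse. The direction here is unknown, though EM tends to overestimate dengue even across similar sites.

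No label-free estimate is dependable, including the typically less biased average prediction. Revise the plan to start from confirmed diagnoses:

1. Obtain reference sputum tests on consecutive eligible attendees, regardless of score.
2. Test n = 3.84π(1 − π)/d² people, for expected prevalence π and 95% margin d. For 10% ± 3 points, that is about 400.
3. Add logit(confirmed prevalence) − logit(training prevalence) to each prediction's logit.
4. Check calibration on held-out confirmed patients, and refit intercept and slope if it remains poor.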